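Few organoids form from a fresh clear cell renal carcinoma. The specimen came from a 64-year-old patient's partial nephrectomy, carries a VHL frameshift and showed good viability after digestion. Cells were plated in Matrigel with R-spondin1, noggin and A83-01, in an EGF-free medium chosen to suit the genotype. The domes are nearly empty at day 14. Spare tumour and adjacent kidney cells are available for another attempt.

Replate with 50 ng/mL EGF and without R-spondin1 or A83-01. Genotype is a poor guide here: adult renal carcinomas usually require added EGF despite VHL loss, while the other two supplements mainly help contaminating normal epithelium. Confirm this by removing factors singly from rich medium, using tumour and adjacent kidney side by side. Express two-week counts relative to each sample's rich control, and adopt omissions that spare the tumour but reduce normal growth. Overgrowth remains possible, so monitor the frameshift's allele fraction as you passage.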